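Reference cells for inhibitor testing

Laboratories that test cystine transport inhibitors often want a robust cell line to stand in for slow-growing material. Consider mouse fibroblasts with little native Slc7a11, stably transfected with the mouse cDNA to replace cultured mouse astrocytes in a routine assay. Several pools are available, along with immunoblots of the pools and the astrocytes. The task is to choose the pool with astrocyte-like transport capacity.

Most workers would first pick the pool whose band resembles that of the astrocytes. That pool is likely to transport too little. Introduced SLC7A11 tends to yield less uptake for its abundance than the native protein, even when modestly expressed. The suspected reason is competition with other transporters for SLC3A2, the subunit required for delivery to the plasma membrane. A lysate includes any protein that never arrived.

Make the choice with a transport assay, and include pools whose bands clearly exceed the astrocyte band. Incubate unstressed pools, untransfected fibroblasts and astrocytes with [14C]cystine in one session, staying within the linear period and confirming specificity with erastin. Subtract background, divide by cell number and express each value relative to the untransfected fibroblasts. Adopt the pool closest to the astrocytes, even though it will probably look overexpressed on the blot.

The shortfall is known from only a few lines carrying C-terminally tagged protein, and it should be checked in mouse cells. Plot uptake per milligram of cell protein against normalised band intensity, and see whether the astrocytes lie above the curve for the pools.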